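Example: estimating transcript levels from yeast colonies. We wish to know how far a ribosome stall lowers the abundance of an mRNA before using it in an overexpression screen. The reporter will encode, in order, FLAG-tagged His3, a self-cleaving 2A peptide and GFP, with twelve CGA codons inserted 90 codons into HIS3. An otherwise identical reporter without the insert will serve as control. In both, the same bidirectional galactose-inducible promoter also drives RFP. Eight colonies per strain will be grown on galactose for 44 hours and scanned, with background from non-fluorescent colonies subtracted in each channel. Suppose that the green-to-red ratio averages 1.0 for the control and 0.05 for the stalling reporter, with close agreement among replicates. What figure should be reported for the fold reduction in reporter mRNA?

Your ratio falls twentyfold, but consider what a ribosome must do to make GFP. It has to pass all twelve CGA codons, finish HIS3 and continue through 2A. The green signal therefore reflects both how much mRNA is present and what fraction of ribosomes get past the stall.

That second factor is likely to be large. CGA repeats strongly block elongation in yeast, and many stalled ribosomes are split off or change frame. The 2A peptide separates GFP from the upstream protein and its degradation, but cannot help a ribosome that never reaches it. RFP corrects for promoter activity and colony size, but not for this loss. For illustration, a twofold drop in mRNA with 10% readthrough gives 0.05, as does a tenfold drop with 50% readthrough. Close replicates cannot distinguish these.

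No fold reduction in mRNA can be reported from these data. Report a twentyfold reduction in normalised GFP, and expect the mRNA reduction to be smaller. Measure it by northern blot of the full-length reporter, normalised to the RFP transcript. For the screen, placing the stall downstream of GFP, with 2A between them, would track mRNA more closely, although you should still validate that against RNA.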